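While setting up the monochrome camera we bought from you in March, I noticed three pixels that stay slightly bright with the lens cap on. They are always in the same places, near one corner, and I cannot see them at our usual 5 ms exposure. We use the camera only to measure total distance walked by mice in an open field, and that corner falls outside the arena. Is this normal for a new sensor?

Yes, that is normal. They are hot pixels, which collect slightly more dark current than their neighbours, and nearly every sensor has a few from new. They get brighter with longer exposure, higher gain and a warmer camera, and are easiest to see against a black image.

They won't affect your distance measurements, since they are invisible at 5 ms and lie outside the arena. You don't need to correct them. Just restrict the tracking region to the arena, as you would anyway, and carry on with your usual settings.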